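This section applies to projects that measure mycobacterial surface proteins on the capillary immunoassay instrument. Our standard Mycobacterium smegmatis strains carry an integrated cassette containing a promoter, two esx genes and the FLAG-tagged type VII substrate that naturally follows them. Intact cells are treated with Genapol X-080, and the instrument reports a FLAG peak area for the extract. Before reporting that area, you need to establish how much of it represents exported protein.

1. Build the negative control by removing both esx genes from the cassette. This can eliminate the extract and medium signals together. A secretion motif mutant may lose only the medium signal, so subtracting its extract peak could erase nearly your whole result.
2. Retain the promoter and the substrate's ribosome-binding site, coding region, motif and tag, because the control must still make the same protein.
3. Run whole cells, medium, extract and extracted pellet from each strain, because clean medium does not establish a clean surface.
4. Require a clear cellular FLAG peak, so that a flat extract trace means something. It need not exceed the parent's, since blocked substrates often do not accumulate.
5. Assay a cytosolic marker to detect lysis and a native surface protein to verify extraction and general export.
6. Approve the control only if both medium and extract lack FLAG, because support for this deletion comes from just one substrate. If an extract peak remains, test a mutant of the responsible secretion system.
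7. Immunostain intact cells, since extractable protein is not necessarily exposed.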